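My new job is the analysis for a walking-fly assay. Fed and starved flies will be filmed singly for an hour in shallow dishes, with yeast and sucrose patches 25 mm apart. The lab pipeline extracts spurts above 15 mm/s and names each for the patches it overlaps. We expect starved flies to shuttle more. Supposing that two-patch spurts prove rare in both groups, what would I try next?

Longer starvation is tempting, but first I should ask whether this measure could register shuttling at all. It samples the most intense instant of an episode and lets that stand for the episode. If the sample spans less than the gap between two places, it can never include both, however regularly the gap is crossed.

A spurt lasting half a second at 20 mm/s covers 10 mm, well short of our 25. A fly could complete the rest at a stroll and be filed under yeast, sucrose or neither. Both groups would sit near zero, and I would lose any real effect of hunger. I don't yet know that our flies walk this way, so I'll compare spurt lengths with the gap and watch some clips.

My next move would be to rename every spurt using the track on both sides of it, since it may be just the peak of a longer walk. I'll begin with a second each way, and tune that to when spurt-aligned speed regains its baseline. More track means more patch contacts by chance, so I'll draw equally long windows without spurts, matched for fly, time in the session and starting zone. Only then will I compare fed with starved, showing the old labels beside the new.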